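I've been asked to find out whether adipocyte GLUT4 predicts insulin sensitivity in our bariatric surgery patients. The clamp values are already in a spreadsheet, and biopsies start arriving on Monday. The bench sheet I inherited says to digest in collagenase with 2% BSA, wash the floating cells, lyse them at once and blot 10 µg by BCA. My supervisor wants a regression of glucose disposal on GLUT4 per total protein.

Before thinking about regression, I need to take BSA out of that digest and every wash. Fat cells hold so little protein that leftover albumin can make up much of what the BCA and membrane stain measure. With an albumin fraction f, my real load is 10 µg × (1 − f). If half is albumin, GLUT4 looks halved, and uneven carryover goes straight into my predictor. Antibody sticking to albumin at 60–65 kDa could also pass for GLUT4 at about 54 kDa. Both errors can survive three extra washes.

These cells are lysed immediately, so I'll digest in albumin-free buffer with 0.05% collagenase I for 45–60 minutes at 37°C, filter, and wash three times in DPBS with glucose and gentamicin.

I don't expect to lose yield, but the evidence for that is slim. I'll divide the first biopsy, isolate with and without BSA, compare recovery and probe for albumin. Once a 2.5–20 µg series shows that signal follows load, I can collect values worth regressing.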